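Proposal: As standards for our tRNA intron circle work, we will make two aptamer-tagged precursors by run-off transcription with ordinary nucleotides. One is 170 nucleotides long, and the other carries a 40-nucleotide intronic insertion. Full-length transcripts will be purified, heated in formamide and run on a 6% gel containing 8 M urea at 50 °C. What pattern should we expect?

Review: Abortive transcripts should not clutter the lanes, because you are purifying full-length material.

Reading length from the mobility of two RNA variants can mislead when they also differ in shape or chemistry. Spliced intron circles are a case in point: a few substitutions can slow them with no change of junction, probably through residual folding or base modification, so claims about their cleavage need junction sequences.

Your standards, though, never meet a splicing or modifying enzyme. They are linear, unmodified chains in a hot denaturing gel, the textbook conditions for sizing RNA, and they differ in length by nearly a quarter. Expect one main band from each, with the insertion variant clearly slower. Run a linear RNA ladder alongside and read them at about 170 and 210 nucleotides.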